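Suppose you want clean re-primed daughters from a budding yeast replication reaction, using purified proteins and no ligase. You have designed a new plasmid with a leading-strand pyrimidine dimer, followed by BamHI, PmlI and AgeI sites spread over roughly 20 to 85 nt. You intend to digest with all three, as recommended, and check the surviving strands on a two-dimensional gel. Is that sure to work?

It is a good bet. BamHI alone lets some lagging-strand daughters through, and the three-enzyme digest removes nearly all of them while restart strands remain. But your sequence is new, and neither the contamination nor that window is guaranteed to carry over. You will also cut any daughter whose gap ends before the farthest site. So use the whole mix, then read your gel. If you see stalled and restart strands with hardly any Okazaki fragments, keep the digest and report your restart signal as a lower bound.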